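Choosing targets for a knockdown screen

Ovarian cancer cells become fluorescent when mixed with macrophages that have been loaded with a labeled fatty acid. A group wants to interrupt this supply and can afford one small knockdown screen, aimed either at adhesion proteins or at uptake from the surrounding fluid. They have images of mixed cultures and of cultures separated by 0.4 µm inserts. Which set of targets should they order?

Most people would compare the two image sets and choose adhesion proteins if the separated cells were dark. That could waste the screen. An insert prevents contact, but it may also hold back large vesicles and released lipid droplets.

Before ordering, repeat the inserts alongside unfiltered conditioned medium at matched cell ratios. Culture labeled, washed macrophages in dye-free medium for about 24 hours. Spin the medium at 300 × g for five minutes, keep any floating lipid, and check that no cells remain. Apply it fresh and image at 6 and 24 hours. Test the last wash for dye carryover, and verify internalization by confocal microscopy.

Labeling from this medium shows that contact is unnecessary and favors the uptake targets, whatever the inserts show. If only the medium works, consider uptake of large particles. Evidence for that explanation is limited, so see whether 0.4 µm filtration removes the activity, and isolate and image the particles before narrowing the targets. Adhesion becomes the better lead when both routes fail while parallel mixed cultures succeed.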